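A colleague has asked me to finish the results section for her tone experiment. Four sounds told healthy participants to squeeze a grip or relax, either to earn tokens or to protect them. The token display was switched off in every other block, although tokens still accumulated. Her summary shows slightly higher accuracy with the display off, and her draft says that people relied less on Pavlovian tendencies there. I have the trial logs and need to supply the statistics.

Her sentence doesn't follow from total accuracy. If people squeeze less mainly for loss tones, nogo-to-avoid gets better and go-to-avoid gets worse. Both changes widen the bias, yet the average improves whenever the gain outweighs the loss. My prediction is actually more bias with the display off, somewhere around 40% more, though that expectation is not well established and her logs must decide.

First I'll lay out the four accuracies under each display setting. Then I'll work out (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) per person and block. For the test, I need a mixed model of accuracy crossing action, valence, display and centered block number, with a participant slope for action × valence × display if it can be estimated.

I particularly want to see whether go-to-win is stuck near ceiling, because then general hesitancy could pass for stronger Pavlovian influence. A logistic refit on single trials will tell me whether the scale matters. If bias does rise, the draft should offer both hesitancy and reduced perceived control as candidates.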